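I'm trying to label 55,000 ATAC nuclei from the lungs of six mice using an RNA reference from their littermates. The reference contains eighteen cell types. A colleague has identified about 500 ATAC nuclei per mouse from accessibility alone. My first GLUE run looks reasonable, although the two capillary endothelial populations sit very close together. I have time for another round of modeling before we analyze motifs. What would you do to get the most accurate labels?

Most people would first attach a linear classifier to the latent layer and train it on RNA labels to push the capillary populations apart. I would expect that to lower GLUE's ATAC accuracy, including for types that both datasets contain. The added loss rewards separating RNA cells, with no guarantee that ATAC nuclei follow.

Make your main analysis an unsupervised GLUE fit on unbinarized counts with prior peak–gene links. Freeze the embedding, and give each ATAC nucleus the commonest label among its 30 closest RNA cells.

If you want to try the classifier, make it compete with that baseline. Add λ × RNA cross-entropy to GLUE's loss and run several weights, including zero, with matching seeds and the same neighbor vote. Score your colleague's nuclei by averaging recall over the shared types. Pick the weight using three mice and judge it on the remaining three.

The size of the effect in lung has to come from those runs. Unless supervision wins by more than the scores fluctuate between seeds, use the baseline labels for your motifs.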